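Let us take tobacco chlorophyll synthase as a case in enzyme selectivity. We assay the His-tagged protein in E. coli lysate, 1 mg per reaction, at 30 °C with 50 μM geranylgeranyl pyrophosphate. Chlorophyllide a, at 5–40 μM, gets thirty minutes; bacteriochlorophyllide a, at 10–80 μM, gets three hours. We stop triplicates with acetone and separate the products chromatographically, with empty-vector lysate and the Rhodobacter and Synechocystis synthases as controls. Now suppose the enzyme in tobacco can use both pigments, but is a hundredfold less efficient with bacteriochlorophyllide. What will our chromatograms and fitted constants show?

At equal, subsaturating pigment concentrations, a hundredfold lower efficiency combined with a sixfold longer incubation gives roughly 6% as much product. Doubling the pigment could raise that towards 12%, which should be measurable if the chlorophyllide reaction gives a strong peak.

Before esterification, bacteriochlorophyllide can partition into membranes, lose magnesium or oxidise to a chlorin, and the enzyme may lose activity over three hours. Erasing the signal would take losses of roughly tenfold or more, whereas modest losses are likelier in buffered reactions kept dark. Once formed, the ester enters the membranes, but acetone extracts both products similarly, leaving mainly protein behind. Chromatography then separates them from unreacted pigment. Any esterified chlorin contaminant is distinguishable by its absorption near 660–680 nm, against about 770 nm for the true bacteriochlorophyll product.

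The chromatograms should therefore show a strong geranylgeranyl chlorophyll a peak and a small but real geranylgeranyl bacteriochlorophyll a peak, matching the Synechocystis and Rhodobacter products respectively and absent with empty vector. After division by incubation time, apparent Vmax/Km should be roughly a hundredfold lower for bacteriochlorophyllide, with any decay somewhat widening the gap. Separate Km and Vmax values require curvature within the tested range, and kcat requires the amount of enzyme in the lysate.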